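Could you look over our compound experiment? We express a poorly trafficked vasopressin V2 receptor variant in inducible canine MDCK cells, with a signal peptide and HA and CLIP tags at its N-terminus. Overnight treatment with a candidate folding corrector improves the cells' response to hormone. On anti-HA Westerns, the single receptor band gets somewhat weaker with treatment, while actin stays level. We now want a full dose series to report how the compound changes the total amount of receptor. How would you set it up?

I would base the series on an anti-SNAP antiserum that also detects CLIP. In constructs arranged like yours, anti-HA can be blind to mature, N-glycosylated receptor, even after SDS treatment. A corrector that moves receptor into that form could weaken your HA band while the total holds steady or rises.

First, prepare vehicle and compound-treated cultures alongside parental and uninduced controls. Add about 6 µM tunicamycin from the start of induction to extra vehicle and top-dose cultures.

Second, harvest into buffer with protease inhibitors, 1% Triton X-100 and 0.5% deoxycholate. Heat the cleared extracts in reducing loading buffer at 60–65 °C, avoiding boiling, and separate them on 4–12% Bis-Tris gels.

Third, probe matched membranes with anti-SNAP/CLIP and anti-HA. Look for a slower band that only the former detects. Your receptor may be unaffected, since the evidence comes from qualitative blots of one muscarinic construct with one HA reagent, but anti-HA is usable only if the patterns agree across treatments.

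Fourth, identify the bands on the anti-SNAP/CLIP membrane. Neither receptor band should occur in parental cells, and tunicamycin should remove the mature one in favor of a faster species. If the cells also carry a SNAP fusion, run it alone to check for overlap.

Fifth, subtract background and report two values at each dose:

Total receptor = (mature + immature) / actin

Mature fraction = mature / (mature + immature)

A rising mature fraction with a steady total would indicate better processing without receptor loss. A falling sum would support a real decrease.

Finally, compare the trend with surface labeling by a cell-impermeant CLIP substrate. Near-saturating radioligand binding to membranes is an alternative for binding-competent receptor, provided that you wash out any competing compound.

Please rerun the earlier samples if the antibodies disagree. No conversion factor exists for the HA values, and removing glycans enzymatically may not restore recognition.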